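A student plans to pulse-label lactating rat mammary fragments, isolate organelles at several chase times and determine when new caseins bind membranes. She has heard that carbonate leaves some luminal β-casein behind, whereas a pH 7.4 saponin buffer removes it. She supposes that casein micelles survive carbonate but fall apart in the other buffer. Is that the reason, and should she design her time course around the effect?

**1. Is her explanation right?**

It could be, but it has not been demonstrated. The buffer's Tween 20 might instead open vesicles more completely or remove loosely attached protein.

**2. Should she plan around the residue anyway?**

Yes. In these organelles, carbonate at pH 11.2 leaves a little β-casein even when saponin is included, and the residue can float. Labelled luminal casein could therefore be scored as newly bound. The pH 7.4 buffer leaves little or none detectable, while some αs1-casein stays and is probably attached.

**3. What should she do at each chase time?**

She should treat 100 µg of organelle protein with 250 µl of 25 mM HEPES-KOH pH 7.4, 20 mM EDTA, 150 mM NaCl, 5 mM DTT, 0.1% (w/v) saponin and 0.3% (v/v) Tween 20, plus protease inhibitors, for 30 minutes at 4°C. She then pellets, washes and floats the membranes. Once blots show floating calnexin and release of both β-casein and protein disulfide isomerase, she should plot the labelled casein enriched in the floating fractions against chase time.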